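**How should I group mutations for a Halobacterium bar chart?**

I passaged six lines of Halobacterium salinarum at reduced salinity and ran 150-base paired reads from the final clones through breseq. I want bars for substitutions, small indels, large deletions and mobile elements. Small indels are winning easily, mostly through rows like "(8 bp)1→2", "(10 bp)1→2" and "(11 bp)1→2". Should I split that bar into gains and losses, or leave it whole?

**Accepted answer**

Many of those rows probably belong in your mobile-element bar. Halobacterium has active insertion sequences that duplicate roughly 8–11 bp of target, leaving one copy on either side of the element. A 150-base read cannot cross that structure, and breseq can report the duplication alone.

Flag every one-to-two call of about that size, including nine-base ones, and move it to "inferred IS insertion". Keep changes in homopolymers or existing repeats separate, as these usually arise by slippage. Merge each duplication with any associated junctions so that it counts once.

Then look at clipped reads and mates. Sites whose flanks enter opposite ends of an element are insertions. Return a site to the indel bar if reads cross both adjacent copies into unique DNA on each side.

For key sites and representatives of each length, run flanking PCR against the ancestor, allowing for several kilobases. Insertions usually add 0.5–2 kb, occasionally over 3 kb. Sequence both ends to identify them.

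The length rule has had little direct checking, and breseq versions may differ, so shade confirmed and inferred events differently.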